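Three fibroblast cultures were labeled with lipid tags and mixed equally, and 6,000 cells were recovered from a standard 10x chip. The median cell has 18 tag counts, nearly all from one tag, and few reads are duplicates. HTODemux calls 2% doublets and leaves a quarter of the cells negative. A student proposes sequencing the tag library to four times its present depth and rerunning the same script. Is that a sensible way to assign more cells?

Each singlet yields counts from its own tag and background from K − 1 others. If each background tag independently tests positive with probability f, false doublets occur at 1 − (1 − f)^(K − 1). A rising f may explain why HTODemux can overcall doublets as counts go from hundreds to thousands, where demux_tags or deMULTIplex2 is preferable.

Here, quadrupling gives at most about 4 × 18 = 72 counts, below the roughly 100 that callers usually need. Called doublets are also below the expected 6 × 0.8% × 2/3 = 3.2%. This library is simply sparse. Sequence more and rerun HTODemux.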